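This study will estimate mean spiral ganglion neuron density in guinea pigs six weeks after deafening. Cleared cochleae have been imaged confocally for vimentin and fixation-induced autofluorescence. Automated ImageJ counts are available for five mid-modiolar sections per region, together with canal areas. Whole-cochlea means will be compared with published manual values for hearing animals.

We will first establish which version of the ITCN counter was used. The official ImageJ download reportedly lacks a threshold control and applies 0.0, inflating counts roughly 1.6-fold, which could conceal neuron loss. Affected images will be recounted with the UC Santa Barbara version at 0.1. Where recounting is impossible, whole-cochlea means obtained at 0.0 will be multiplied by 0.63. Because this factor is provisional, it will be superseded by our own manual-to-automated ratio from blind counts of identical areas in every turn. The source, threshold and correction will be reported.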